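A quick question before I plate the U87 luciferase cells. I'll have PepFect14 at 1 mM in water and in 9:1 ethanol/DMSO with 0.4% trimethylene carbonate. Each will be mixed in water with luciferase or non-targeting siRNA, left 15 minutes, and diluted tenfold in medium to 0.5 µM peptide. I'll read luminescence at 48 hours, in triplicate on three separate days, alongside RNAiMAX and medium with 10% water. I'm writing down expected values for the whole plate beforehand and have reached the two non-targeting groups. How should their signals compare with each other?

One stock brings organic solvent with it, and any toxicity would lower luminescence just as silencing does. But going from 1 mM to 0.5 µM is a 2,000-fold dilution, leaving about 0.045% ethanol, 0.005% DMSO and 0.0002% trimethylene carbonate. Those solvents generally need several tenths of a percent or more to trouble cells over 48 hours, and the carbonate is only a trace, so carryover is too small to matter. Both groups also receive the same peptide dose and the same control siRNA.

Write down the same expected value for both non-targeting groups, a ratio of about 1 within replicate scatter, with both probably close to your 10% water control.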